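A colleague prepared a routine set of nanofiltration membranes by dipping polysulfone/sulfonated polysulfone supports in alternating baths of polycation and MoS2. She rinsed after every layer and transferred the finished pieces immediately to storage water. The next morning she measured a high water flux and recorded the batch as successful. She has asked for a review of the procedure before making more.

Dry the next batch for about 10 minutes at 60 °C before it enters storage water. Constant wetness protects the pores, but electrostatic attraction alone may not hold the fresh coating, and her high flux could reflect exposed support. The permeability cost is modest, particularly with a nanosheet polycation, provided the support never fully dehydrates.

Because this advice rests on visual observations, she should immerse dried and undried coupons and look for brown flakes or bald areas. She should also compare steady-state polyethylene glycol rejection before and after storage.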